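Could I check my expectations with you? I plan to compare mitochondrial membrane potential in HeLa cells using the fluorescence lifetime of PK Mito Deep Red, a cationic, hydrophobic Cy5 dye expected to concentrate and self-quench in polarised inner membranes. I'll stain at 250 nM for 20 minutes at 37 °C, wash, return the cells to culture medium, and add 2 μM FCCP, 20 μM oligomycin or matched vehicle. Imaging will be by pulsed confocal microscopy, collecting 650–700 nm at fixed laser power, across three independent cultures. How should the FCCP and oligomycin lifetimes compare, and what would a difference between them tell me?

A cationic dye accumulates according to membrane potential, and as its molecules crowd together in the inner membrane, self-quenching shortens their lifetime. FCCP collapses the potential, so the dye should disperse and quench less. Oligomycin blocks proton return through ATP synthase, so respiring cells should hyperpolarise somewhat, keeping the dye tightly packed.

Both drugs also shift matrix pH, so could the dye be reporting that instead? It would need a group that gains or loses a proton around pH 7 to 8. The Cy5 chromophore has alkylated nitrogens and a permanent charge, and its fluorescence is essentially flat across that range, so a shift of roughly half a unit to one unit won't explain the difference.

I'd therefore expect a clearly longer lifetime with FCCP than with oligomycin, probably with dimmer mitochondria. Vehicle should lie between them, likely nearer oligomycin, since resting mitochondria are already well polarised. That difference would tell you that the potential is higher under oligomycin, as a relative measure. Expressing it in millivolts would take a calibration.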